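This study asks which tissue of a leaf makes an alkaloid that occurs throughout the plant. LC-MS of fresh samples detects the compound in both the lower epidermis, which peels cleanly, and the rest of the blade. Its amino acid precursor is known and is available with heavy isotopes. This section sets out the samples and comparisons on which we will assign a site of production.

We will feed labeled precursor continuously through the petioles of whole detached leaves and separate tissues only at harvest. Incubated peels can lose nearly all their alkaloid within hours, as happens in lupin, so an active epidermis could be scored as inactive.

At 0, 6, 10, 18 and 24 hours, we will peel at least three leaves and immediately freeze peel and remainder separately. Controls will receive unlabeled precursor. LC-MS signals will be normalized to tissue mass and an internal standard.

The two outcomes are labeled product abundance and percent labeling, defined as 100 × labeled / (labeled + unlabeled). A candidate source should tend to lead in both, allowing for the dilution caused by a large existing pool. Early differences will carry the most weight because the product spreads.

We will also compare labeled precursor between fractions, since better delivery could explain a lead. Feeding cannot exclude rapid import, so we will name a source only if biosynthetic gene expression in fresh tissue or early mass spectrometry imaging agrees.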